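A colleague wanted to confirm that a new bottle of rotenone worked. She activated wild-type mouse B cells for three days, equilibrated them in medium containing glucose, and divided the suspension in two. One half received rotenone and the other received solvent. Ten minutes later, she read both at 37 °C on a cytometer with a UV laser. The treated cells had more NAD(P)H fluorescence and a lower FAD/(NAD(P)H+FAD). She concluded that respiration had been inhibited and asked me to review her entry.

Her conclusion is sound. Rotenone stops complex I from oxidizing NADH, so NADH accumulates, the denominator grows, and the ratio drops.

I would hesitate over this reasoning if the cells had lived with a respiratory defect throughout activation. Mouse B cells with impaired mitochondrial DNA replication can remain near their resting NAD(P)H level, which gives them a higher ratio than controls even though they respire less. Laboratories have had mixed results on that reversal, so anyone studying such mutants should check it with resting cells, defined glucose conditions, and an oligomycin challenge.

Her two tubes, however, came from one healthy culture and differed for only ten minutes. Both had already gained the NAD(P)H that comes with activation, and they shared a medium and a temperature. This is acute inhibition, for which the solvent tube is the proper reference.

She should enter the median NAD(P)H and FAD intensities beside the ratio calculated from them, mark the bottle as active, and start using it.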